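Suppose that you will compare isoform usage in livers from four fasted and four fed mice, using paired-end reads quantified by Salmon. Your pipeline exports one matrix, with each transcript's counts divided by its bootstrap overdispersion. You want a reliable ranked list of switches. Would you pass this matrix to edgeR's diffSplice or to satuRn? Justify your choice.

Model answer: One adjusted input is being offered to two different models. An adjustment that makes data meet one model's assumptions can distort the quantity that another model works on.

Here, division restores the roughly negative binomial behaviour that edgeR expects. However, satuRn models each transcript's share of its gene's total, and unequal divisors change both. That may explain why false switches can climb its ranking, although the explanation is untested.

Which packages benefit has to be learned individually. Division helps edgeR, limma and DEXSeq, barely helps DRIMSeq, and can harm satuRn, which should receive raw estimated counts. Even then, satuRn is likely to detect little with four mice per group.

I would therefore choose diffSplice, in edgeR 4.6 or later, for its greater power and control of false discoveries. I would apply filterByExpr and normLibSizes to the divided counts, fit with glmQLFit, and run diffSplice with gene identifiers. Because other labs' results are mixed, I would also plot biological coefficient of variation against abundance before and after division, checking that ambiguous transcripts rejoin the trend.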